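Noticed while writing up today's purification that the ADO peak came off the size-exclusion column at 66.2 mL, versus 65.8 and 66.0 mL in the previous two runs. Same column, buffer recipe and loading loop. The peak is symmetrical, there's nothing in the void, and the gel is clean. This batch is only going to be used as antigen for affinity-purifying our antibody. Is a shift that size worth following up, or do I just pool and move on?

Pool it and move on. A spread of 0.4 mL across three runs is about 0.6% of the elution volume, which is ordinary variation from small differences in injection, temperature or bed packing. A change in oligomeric state would typically move the peak by several milliliters on a column that size, and the symmetrical peak, empty void and clean gel all point to a good prep.

The thing to check for your purpose is the buffer. If you are coupling to NHS- or CNBr-activated resin, the protein must be free of Tris, glycine and other primary amines, which compete for the reactive groups. HEPES, phosphate or bicarbonate is fine. Keep a little of the input to compare with the unbound fraction by gel or Bradford assay, so you know the coupling worked before you commit any serum.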